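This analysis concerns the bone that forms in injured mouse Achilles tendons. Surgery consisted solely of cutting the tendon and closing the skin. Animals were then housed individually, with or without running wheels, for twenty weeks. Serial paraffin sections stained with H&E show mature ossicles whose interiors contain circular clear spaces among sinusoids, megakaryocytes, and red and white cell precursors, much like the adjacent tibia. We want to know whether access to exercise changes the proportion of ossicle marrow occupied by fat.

**Choice of readout.** Clear spaces in ectopic bone can mislead when the bone was grown in Matrigel, because retained gel and solvent-extracted fat can look alike. In that setting, a claim of fat depends on perilipin-positive rims and lipid staining of frozen sections. This operation introduced no matrix into the tendon, so retained gel cannot account for the spaces. Conventional H&E morphometry is appropriate, and the existing slides are sufficient. The precursor mixture, megakaryocytes and sinusoids also match native marrow, so there is no reason to read the interiors as wound inflammation.

**Procedure.**

1. We will mask housing assignments before anyone selects or measures a section.
2. From a random starting point, we will take sections at a fixed interval through each ossicle. This avoids favoring levels that look especially fatty.
3. All selected sections will be scanned at the same magnification and illumination.
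4. We will trace the marrow compartment along the inner bone surface, omitting trabeculae, cartilage and any fat outside the ossicle.
5. Within that boundary, we will score round or oval clear cells with delicate outlines as adipocytes. Ragged gaps and channels with an endothelial lining or red cells will be excluded.
6. A second observer will independently rescore a random subset to check that these rules are applied consistently.
7. For each mouse, fat fraction will be the adipocyte area from all sampled sections divided by the corresponding compartment area, including adipocytes. Any animal without a marrow cavity will be listed separately, because its fraction is undefined.
8. We will compare housing groups with Welch's t test, treating the mouse as the unit, and present individual values, the mean difference and its 95% confidence interval.

**Reporting.** The spaces will be described as adipocytes and the endpoint as ossicle fat fraction. We will draw no conclusion about stem cell niche function, which would require long-term reconstitution assays.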